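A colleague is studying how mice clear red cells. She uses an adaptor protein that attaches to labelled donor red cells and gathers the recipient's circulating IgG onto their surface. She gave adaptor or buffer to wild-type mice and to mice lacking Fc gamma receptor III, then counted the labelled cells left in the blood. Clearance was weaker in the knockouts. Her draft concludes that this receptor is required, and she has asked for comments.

Repeat the comparison after giving both genotypes one batch of polyclonal IgG, and credit the receptor only if the difference remains. The adaptor coats cells with whatever antibody each mouse provides. A strain that has always lacked an immune receptor may provide a different mixture, so its labelled cells might survive because they are poorly coated. This could explain all of the difference. Showing equal total IgG would not settle it, since subclasses vary greatly in their ability to drive clearance.

The repeat should run as follows.

1. Test each genotype with adaptor or buffer, with and without added IgG. Of these eight groups, the four receiving IgG matter most.
2. Measure total IgG and subclasses before treatment.
3. Inject the shared IgG into all supplemented animals, buffer controls included. A starting point is 1 mg of human IgG intraperitoneally, 24 hours before transfer. That regimen comes from B-cell depletion with protein A, so confirm that the adaptor binds this IgG and pilot the dose. Avoid monoclonal substitutes, which risk fatal reactions at challenge.
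4. Transfer red cells from one pool, ideally including a separately labelled population that the adaptor cannot bind. Give adaptor or buffer four hours later.
5. Count once clearance has levelled off in a pilot time course, and confirm serum IgG then.
6. Compute clearance as 1 − (treated recovery / mean buffer recovery) within each genotype and IgG condition. Put a confidence interval on the genotype difference, and check that IgG alone clears nothing.

A difference that vanishes means the receptor is dispensable under these conditions, although it does not prove that the knockout's own antibodies were faulty. A submaximal adaptor dose can expose a partial role hidden by supplementation. A difference that remains strengthens her claim, which she should check with a downstream signalling knockout and acute receptor blockade in wild-types. For now, the draft can say only that this strain clears fewer cells.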